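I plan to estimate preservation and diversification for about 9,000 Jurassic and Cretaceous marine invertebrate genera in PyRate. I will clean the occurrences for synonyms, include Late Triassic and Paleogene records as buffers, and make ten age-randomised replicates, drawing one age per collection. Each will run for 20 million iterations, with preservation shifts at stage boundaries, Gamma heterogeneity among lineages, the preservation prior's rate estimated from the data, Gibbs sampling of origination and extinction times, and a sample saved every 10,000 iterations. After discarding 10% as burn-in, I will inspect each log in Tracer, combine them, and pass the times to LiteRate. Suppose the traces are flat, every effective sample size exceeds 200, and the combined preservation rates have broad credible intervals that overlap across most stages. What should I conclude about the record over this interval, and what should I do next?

Broad intervals are odd with 9,000 genera. Most stages should contain enough occurrences to constrain a preservation rate tightly, so I should not take overlap as evidence of a uniform record. Flat traces and adequate effective sample sizes tell me that each chain is stable where it sits, but say nothing about whether the ten sit in the same place.

The estimated prior links the stage rates, but this much data should overwhelm it, and shrinkage would hardly widen the intervals. The buffers may have poorly constrained rates, though that should mainly affect the edges. Thinning leaves 1,800 samples per chain after burn-in, which is enough. Gamma heterogeneity is more troublesome, because its shape can trade off against mean preservation and lineage durations. With roughly 18,000 times being updated conditional on those rates, chains could settle at different overall levels and still look flat.

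Drawing one age per collection rightly keeps associated fossils together, but it also moves large collections across stage boundaries as blocks and gives congeneric records identical ages. Such ties can make a genus look extremely brief and richly sampled, which may aggravate that trade-off. Combining logs then turns any offsets between replicates into apparent uncertainty in every stage. Ten runs could agree on the peaks and troughs, yet overlap everywhere once pooled. I suspect something like this, although the combined summary cannot establish it.

For now I will conclude nothing about constancy and hold off on LiteRate. From the existing logs, I will plot stage rates separately for each replicate, both raw and divided by each sample's geometric mean across stages. Consistent relative peaks would show real variation concealed by a shared scale. If replicates disagree, I will rerun the two most divergent age datasets with new seeds. Reproducing their values would point to dating uncertainty, which I can carry into LiteRate replicate by replicate, whereas different values would mean the times have not converged and cannot yet be used.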